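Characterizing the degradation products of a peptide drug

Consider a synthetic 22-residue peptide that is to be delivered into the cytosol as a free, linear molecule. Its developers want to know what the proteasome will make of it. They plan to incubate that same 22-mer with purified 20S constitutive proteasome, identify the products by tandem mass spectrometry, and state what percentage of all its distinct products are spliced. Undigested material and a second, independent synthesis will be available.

An overall percentage misleads when a short peptide stands in for a protein. About half of the unique products that retain a substrate end are assigned as spliced, compared with roughly one in eight from the interior. Cutting a short stretch out of a protein creates artificial ends and so inflates the total. Such work requires separate figures for terminal and internal products.

Here the 22-mer is the very molecule whose fate matters. Its ends belong to the drug, and products containing them belong in the answer. The ordinary pooled calculation is correct, following the cleanup that any synthetic substrate needs.

1. Incubate the peptide with and without proteasome under matching conditions. Remove from the digest list any products also found without enzyme.

2. Search the undigested material for faulty precursors, particularly those with missing residues, and exclude products that share their junctions. The proteasome can cut these impurities into fragments that look spliced. Because those fragments arise only on digestion, the first step cannot catch them.

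3. Digest the second synthesis to confirm any product on which a development decision rests. A false product becomes undetectable in a batch that lacks the impurity responsible.

4. Apply one minimum length, such as eight residues, to spliced and non-spliced products alike.

5. Count each remaining sequence once. With S spliced and N non-spliced sequences, the percentage is 100 × S / (S + N). This describes the variety of products and does not give their molar yield.

The result may well exceed the tenth to an eighth typical of whole proteins, as expected for so short a substrate. Report the single pooled percentage as the spliced share of the drug's distinct products.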